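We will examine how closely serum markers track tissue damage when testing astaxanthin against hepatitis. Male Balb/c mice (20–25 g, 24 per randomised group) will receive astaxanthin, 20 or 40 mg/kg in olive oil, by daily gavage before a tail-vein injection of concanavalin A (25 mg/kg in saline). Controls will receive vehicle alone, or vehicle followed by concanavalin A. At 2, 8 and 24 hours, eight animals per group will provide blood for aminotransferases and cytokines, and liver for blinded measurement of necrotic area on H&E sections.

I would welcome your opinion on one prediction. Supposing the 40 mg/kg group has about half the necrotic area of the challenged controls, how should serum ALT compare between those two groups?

Let's start with where ALT comes from. Concanavalin A activates T cells and NKT cells in the liver, the resulting inflammation kills hepatocytes, and those cells spill ALT into the blood. Necrotic area and serum ALT are therefore two views of largely the same event. If we halve the tissue destroyed, we should roughly halve the enzyme released.

Could the olive oil disturb that? Repeated oil gavage can modestly affect liver lipids and inflammation, but both groups we are comparing receive it. To obscure the relationship, it would have to release ALT on a scale approaching the challenge itself. As rough figures, unchallenged mice sit in the tens of units per litre, while this dose of concanavalin A usually gives thousands. Even a doubled baseline would hardly move our ratio, and the vehicle-only group will show us that baseline.

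We should also consider timing, because ALT reflects recent leakage and clearance, whereas visible necrosis accumulates. At 2 hours we expect little of either. By 8 hours ALT should be high, though some dying cells will not yet look necrotic, and by 24 hours the lesions should be well defined while ALT may be past its peak. This can loosen the proportionality, but ALT persists for many hours and we are comparing groups at matched times, with blood and liver from the same animals. Erasing a twofold difference would take a substantial change in enzyme clearance or the course of injury, and we have no particular reason to expect either.

So we predict clearly lower ALT in the 40 mg/kg group, roughly half that of the challenged controls at 8 and 24 hours, though still well above vehicle-only values. We should expect little separation at 2 hours, and we need not see an exact twofold ratio for the serum and histology to agree.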